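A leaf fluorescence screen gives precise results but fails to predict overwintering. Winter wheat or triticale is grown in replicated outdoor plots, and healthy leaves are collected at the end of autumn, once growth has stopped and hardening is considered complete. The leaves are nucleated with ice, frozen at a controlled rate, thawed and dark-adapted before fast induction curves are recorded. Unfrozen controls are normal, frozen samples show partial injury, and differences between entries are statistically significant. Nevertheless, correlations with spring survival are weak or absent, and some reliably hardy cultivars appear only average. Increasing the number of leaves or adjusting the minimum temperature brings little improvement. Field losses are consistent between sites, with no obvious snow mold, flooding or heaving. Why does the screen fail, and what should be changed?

Most likely you are sampling too early. Leaves tend to predict survival much better in late winter, after weeks of natural frost, than when freshly hardened. Their photosynthetic membranes may need freezing episodes before they reflect whole-plant tolerance, though this is unproven. Cultivars also differ in retaining hardiness through thaws and rehardening afterward. More leaves only measure the autumn state more precisely.

Keep the assay, but take visibly undamaged leaves from the same plots around February, before spring growth. This timing may not suit mild climates, so retain the autumn date for one season as a comparison. Use hardy and tender checks, unfrozen controls and two or three temperatures, since the discriminating range will move. Keep leaves cold in transit, and compare each date with survival. Crown-depth temperature records will help identify when the damaging frosts occur.

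Rank on trapping, electron transport and reaction center density per cross-section (TRo/CS, ETo/CS and RC/CS). As a provisional check on each run, all should correlate negatively with dissipation (DIo/CSo) across entry means within a species. Positive or mixed signs suggest resampling later.

If winter sampling is impractical, you can test retention of hardiness before and after about a week at 10 to 12 °C, with a rehardening treatment if possible. Use regrowth for this, since chamber hardening above freezing may not give predictive leaves.

The other real possibility is that leaf injury does not reflect the crown, which determines survival. Freeze crowns from about ten contrasting entries alongside their leaves, and score regrowth after three weeks. If only the crowns match the field ranking in late winter, use crown LT50 for selection.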